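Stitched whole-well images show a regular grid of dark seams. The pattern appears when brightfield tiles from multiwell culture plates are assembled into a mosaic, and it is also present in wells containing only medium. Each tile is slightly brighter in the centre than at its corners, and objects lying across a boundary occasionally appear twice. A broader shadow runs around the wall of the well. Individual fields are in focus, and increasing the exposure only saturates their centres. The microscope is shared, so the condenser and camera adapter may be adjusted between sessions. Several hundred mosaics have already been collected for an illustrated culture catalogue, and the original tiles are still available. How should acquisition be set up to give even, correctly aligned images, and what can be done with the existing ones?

The grid comes from uneven illumination, and the doubling probably from incorrect pixel calibration or camera rotation. Both are usually correctable afterwards. At each session:

1. Set Köhler illumination and check adapter centring, cropping any persistently dark corners.
2. Check pixel size with a stage micrometer and align the camera with stage travel.
3. Fix exposure below saturation and use 10 to 15% overlap.
4. Record dark frames and medium-only blanks at the well centre for flat-field correction.

The wall shadow comes largely from the meniscus, so fill wells higher or crop the rim.

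For existing images, estimate shading separately for each session with BaSiC in Fiji, excluding wall tiles. Correct copies, then restitch using Grid/Collection Stitching with computed overlap and linear blending. Test one session before batching. Where overlap is insufficient, use recalibrated stage positions.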